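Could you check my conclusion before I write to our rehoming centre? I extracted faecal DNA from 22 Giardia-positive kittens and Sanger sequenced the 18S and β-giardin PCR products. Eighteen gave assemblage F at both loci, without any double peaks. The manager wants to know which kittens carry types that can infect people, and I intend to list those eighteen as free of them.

That list could clear kittens that also carry assemblage B. Each PCR can favour one member of a mixture, and both of yours often miss B, so they can agree on F with spotless traces.

Mark all eighteen "undetermined". Then test them with an assay able to reveal B alongside F, such as glutamate dehydrogenase or B-specific PCR, checking it on known mixtures because primers differ. Reliable A or B at any locus means "yes". Write "none detected" only after assays able to reveal both in mixtures have worked. If the added assay fails, the kitten stays undetermined.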